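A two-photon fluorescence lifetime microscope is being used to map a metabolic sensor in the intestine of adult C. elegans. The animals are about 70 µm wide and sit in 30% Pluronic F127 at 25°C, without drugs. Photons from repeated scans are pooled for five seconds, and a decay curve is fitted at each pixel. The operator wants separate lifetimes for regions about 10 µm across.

Each pixel pools photons from whatever tissue passes through it, so displacement during collection must be well below 10 µm. Gel alone lets adults travel roughly 120 µm in that time, or twelve region widths. A 40 µm gap still allows about 24 µm. Reaching 1–2 µm requires substantial friction against the glass as well as the gel's resistance.

A worm of diameter D in a gap d has compression C = 1 − d/D. Enough friction develops at about C = 0.5–0.6, so d = 0.4D to 0.5D. Here that gives 28–35 µm, so choose 30 µm polystyrene beads. Beads of 15 µm would burst adults.

Mix the beads into 30% w/v F127 at 4°C. Apply it around worms in 10 µL of buffer and onto a coverslip, then press down to one bead layer within two minutes. Let it set. Adults tolerate ten minutes well, although the nose stays mobile.

Because labs report mixed results, track intestinal landmarks at five-second intervals first, and register scans before pooling if needed.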